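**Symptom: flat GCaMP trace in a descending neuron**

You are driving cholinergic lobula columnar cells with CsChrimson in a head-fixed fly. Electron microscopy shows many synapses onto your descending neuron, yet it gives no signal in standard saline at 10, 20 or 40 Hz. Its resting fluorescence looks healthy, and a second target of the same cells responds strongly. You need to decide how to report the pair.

Reporting "no functional connection" now could discard a real pathway. Inhibition in the living brain can suppress one target completely while sparing another, so neither a working positive control nor a healthy cell makes the silence decisive.

**Remedy: block inhibition and record again.**

1. Focus on the dendrites at the contact site. Treat axons separately, since they may remain ambiguous when dendrites respond.
2. Take a reference recording in carbogenated saline, using four 5 s trains, 20 s apart, of 10 ms red pulses at 40 Hz.
3. **Apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, then repeat those trains in the drugs.** Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors.
4. Also try the mixture with 300 µM picrotoxin, which may give a larger signal. Save tetrodotoxin and excitatory antagonists until there is a response to challenge.
5. **Give negative controls the same bath**, because even unconnected cells become spontaneously active. Use flies without retinal or the CsChrimson driver and, if available, flies without the contact. Accept only stimulus-locked events.
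6. Compute ΔF/F = (F − F0)/F0, where F0 is the mean from 10 s to 0.2 s before onset. Integrate from onset to 1 s after offset, relative to the last prestimulus second.
7. Average within flies, and compare groups of about 10-20 by Mann-Whitney tests with Holm correction. Do not pool sexes or mating states.

**What to report:** Show both conditions. A response that needs the drugs and is missing from controls supports a pathway suppressed in your preparation. It does not prove a direct synapse, locate the inhibition or show gating by internal state. A trace that stays flat is inconclusive.

The doses rest on limited evidence, so treat them as a starting point. Do not use this remedy for connections that signal through the blocked receptors.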